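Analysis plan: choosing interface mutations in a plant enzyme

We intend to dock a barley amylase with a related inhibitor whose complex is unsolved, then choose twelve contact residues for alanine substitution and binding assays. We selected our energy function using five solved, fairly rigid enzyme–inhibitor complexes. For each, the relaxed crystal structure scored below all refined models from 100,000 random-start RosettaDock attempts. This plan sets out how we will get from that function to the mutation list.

The five controls set natives placed inside their funnels against rivals found only by random starts. Deeper false funnels could have been missed, so the function might direct our mutations to the wrong surface. Repolishing clusters or splitting runs cannot exclude this.

We will first retest each control by low-resolution, rigid-body replica exchange, using three temperatures from mostly bound to mostly unbound and about 25% swap acceptance. Centres will be restrained beyond their summed maximum radii plus 8 Å. Four independent five-million-step runs will attempt swaps and save every 1,000 steps, two with contact rewards capped at −10. We will refine all poses from the colder two levels with interchain scores at most +10, and compare interface energies with 1,000 identically refined native placements.

Passing requires repeated binding and unbinding, matching dense funnels across runs, and a clearly lowest native. If the controls pass, we will dock the unsolved pair likewise and provisionally choose residues from its deepest basin. Otherwise, we will spread mutations across competing interfaces and let the assays decide.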